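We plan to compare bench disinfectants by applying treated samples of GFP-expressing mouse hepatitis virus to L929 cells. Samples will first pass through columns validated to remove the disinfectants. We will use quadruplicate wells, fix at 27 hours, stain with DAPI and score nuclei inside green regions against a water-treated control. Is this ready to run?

Best answer: Most people would ask about disinfectant harming the cells, but your columns deal with that.

My concern is that a lethal process is being scored through a signal its victims must retain. Dying cells often lose such signals and vanish from the tally. In mice with tagged synuclein, for instance, deposits lacking the standard phosphate marker often sit in dying cells. The reason is unknown, but insisting on that marker undercounts death.

Your equivalent is GFP, read after its peak. The water control will probably fade most, shrinking the apparent benefit of disinfection. A failed disinfectant could also leave a deceptively dim well.

So change the scoring first. Infected L929 cells fuse, die and rapidly lose GFP, and some syncytia remain attached, with nuclei you would call uninfected. Detect these as DAPI clusters without consulting GFP, and validate the cutoffs on hand-marked images and uninfected wells. Pilot the timing so that you fix no later than the GFP peak. Then report syncytia, green area and cell number for every sample.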